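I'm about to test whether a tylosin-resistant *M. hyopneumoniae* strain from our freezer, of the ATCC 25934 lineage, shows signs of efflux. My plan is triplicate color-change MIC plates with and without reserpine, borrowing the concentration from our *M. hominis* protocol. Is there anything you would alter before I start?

Use 5 µg/mL reserpine, with equal solvent in both series. The usual 20 µg/mL suits an *M. hominis* isolate shown to tolerate it under the same conditions, but it inhibits your lineage without any tylosin and could mimic efflux. That is probably reserpine's doing, though the solvent hasn't been cleared. At 5 µg/mL, cultures grow normally and large MIC drops remain detectable. This is known in one medium, so confirm tolerance in yours first. Put reserpine-only, solvent-only and untreated wells on each plate, and score only plates where they turn together.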